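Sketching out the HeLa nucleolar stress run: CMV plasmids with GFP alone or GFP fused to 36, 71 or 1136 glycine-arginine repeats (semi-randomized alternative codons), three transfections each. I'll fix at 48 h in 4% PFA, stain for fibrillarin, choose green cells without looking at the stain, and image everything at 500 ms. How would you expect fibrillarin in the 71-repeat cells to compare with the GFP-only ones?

A transfected cell begins making GFP-GR71 within hours. The arginine-rich protein enters the nucleus and collects in nucleoli, where it binds ribosomal RNA and proteins such as nucleophosmin. Continued CMV-driven expression sustains the disturbance of nucleolar organization through the second day. A brief rinse will not reverse it before PFA fixes it in place.

The cell also contains repeat RNA, which might itself disturb nucleoli. However, that concern chiefly applies to pure GGGGCC repeats, whose regular sequence favours quadruplexes and foci. Semi-randomized codons break that regularity. The remaining RNA would have to rival a protein that is made many times per transcript and concentrates directly in nucleoli, which is unlikely.

The most affected cells may also detach before fixation. This could soften the difference, but erasing it would require losing nearly all stressed cells, and nucleolar changes generally precede death.

The 71-repeat cells should therefore show disturbed fibrillarin, most likely weaker or more dispersed nucleolar staining, often in enlarged, GFP-rich nucleoli. GFP-only cells should show diffuse green fluorescence and retain bright, compact fibrillarin clusters. The difference should be clearest in the stronger expressers.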